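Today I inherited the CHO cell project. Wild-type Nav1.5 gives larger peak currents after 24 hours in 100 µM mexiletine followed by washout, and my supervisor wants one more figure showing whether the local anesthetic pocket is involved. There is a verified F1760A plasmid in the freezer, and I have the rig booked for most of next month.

A quick figure using the freezer plasmid would probably say "pocket not involved," and that would be unjustified. F1760A weakens acute block, yet mexiletine still raises its current over a day. The slow increase depends on Y1767.

So I will build Y1767A first, split each transfection between drug and vehicle, and compare its fold change in peak density with wild type's. F1760A can be the third construct. If only Y1767A fails to respond, I will write "supports involvement," since I have not measured binding or excluded altered folding or gating.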